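An electrophysiologist would assume that blocking a chloride channel keeps chloride out of a neuron. Yet internal chloride can rise. The blocker also makes the cell's voltage less negative, which probably draws chloride in by other routes. One drug changes two things, and the sensor reports their combined effect.

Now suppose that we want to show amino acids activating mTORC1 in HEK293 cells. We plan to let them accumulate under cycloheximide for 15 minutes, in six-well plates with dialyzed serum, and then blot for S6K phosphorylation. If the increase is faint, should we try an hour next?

We are moving one quantity by shutting down a process that supports many, and anything else that reaches the readout gets counted with it. In the neuron, that was voltage. Here it may be the decay of mTORC1's inhibitors, so a stronger band at an hour could exaggerate the amino acid response.

Cycloheximide stops replacement of NPRL2, part of the GATOR1 complex that restrains mTORC1. Tagged, overexpressed NPRL2 halves in about 15 minutes, although the native protein may last longer, and its loss isn't proven to drive the signal. So try direct addition next. Starve for 50 minutes, restore normal amino acid concentrations, including glutamine, and lyse after 10 minutes. Compare phospho-T389 over total S6K with mock-treated starved cells.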